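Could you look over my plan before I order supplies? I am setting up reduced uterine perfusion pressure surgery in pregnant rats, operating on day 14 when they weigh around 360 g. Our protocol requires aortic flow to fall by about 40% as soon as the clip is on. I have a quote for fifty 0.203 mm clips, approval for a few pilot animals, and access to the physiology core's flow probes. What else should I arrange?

A 0.203 mm clip almost shuts a pregnant rat's aorta on placement, so expect flow to drop by around 85% or more. Descriptions of pressure, or of tissue perfusion days later, cannot size a clip for your immediate flow target.

Change the order to 0.43 mm (0.017 inch), and add 0.38 and 0.48 mm spacers. The middle size is only a starting estimate from older work, which your pilots should test.

Borrow a transit-time probe and seat it below the clip site, between the renal arteries and the iliac bifurcation. Keep anesthesia stable while you collect ten minutes of baseline, apply the clip, and collect five more. For every dam, work out the percentage lost as 100 × (1 − flow after / flow before). Open the gap if you overshoot and close it if you fall short, a little at a time, since flow responds nonlinearly. Repeat this whenever animal size or clip style changes.

Afterward, follow hindlimb movement, fetal survival and blood pressure. Your gentler restriction may not give the conventional hypertension.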